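Dynasore, an endocytosis inhibitor, can still glow on a slide after fixation and rinsing. Its brief emission mixes with that of green fluorescent protein, shortening the measured lifetime just as a protein interaction would.

Tissue-matrix gels suffer the opposite error. Their native fluorescence drops when crosslinking reagents go in, possibly by oxidation, concealing the rise that marks new bonds. Either way, a bystander's light is entered in the target's account.

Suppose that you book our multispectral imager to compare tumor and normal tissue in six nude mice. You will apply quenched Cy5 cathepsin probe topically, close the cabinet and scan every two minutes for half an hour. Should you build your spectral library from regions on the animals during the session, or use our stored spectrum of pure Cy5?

With nothing rinsed away, your field also contains a bystander, and software assigns unlisted light to the nearest match. Here that means calling intact probe activated. Where it lingers, it creates false signal, as dynasore does. Where it drains, it hides a real rise, as the matrix does. Either can obscure the tumor.

Build the library on the animals, because intact and activated probe can have measurably different spectra and need separate entries. Using identical settings, record stage and autofluorescence first, probe on skin immediately after application, and tumor at peak activation, around 30 minutes. Subtract autofluorescence from both probe references and check that they are distinguishable. Then unmix with all four and quantify only activated probe.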